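A botanist would naturally assume that leaf hairs which stay pale in Toluidine Blue O contain little pectin. Yet gently released Arabidopsis hairs need about an hour to colour, while vortexed ones take minutes. The undamaged cells probably just admit the dye more slowly.

In fixed rat brain, the vessels most thickly wrapped by supporting cells called astrocytes often stain poorly for collagen IV. The wrapping may keep antibody out, although that is untested. Both cases warn that adding a reagent doesn't guarantee its arrival.

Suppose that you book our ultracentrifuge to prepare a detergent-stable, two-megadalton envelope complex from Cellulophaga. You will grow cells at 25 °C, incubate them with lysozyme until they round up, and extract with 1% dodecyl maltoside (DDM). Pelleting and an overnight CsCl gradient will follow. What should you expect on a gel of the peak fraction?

This plan asks a reagent to work through an intact covering. Wherever that happens, the best-protected material is liable to respond least. Lysozyme corresponds to the dye or antibody, the outer membrane to the covering, and peptidoglycan to the material beneath. Rounding doesn't prove that digestion is complete.

The consequence differs from a faint stain, because here you may get extra bands. Leftover wall probably links OmpA-like proteins into particles large enough to accompany your complex. Be prepared for them to dominate the gel, where they could be mistaken for subunits.

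Rather than simply waiting longer, as with the leaf hairs, we advise changing the order. Lyse with DDM, clarify, and pellet at 140,000 × g for 40 minutes. Resuspend in buffer containing 1% DDM, 500 mM NaCl, 5 mM EDTA and 0.5 mg/mL lysozyme, and digest for 15 minutes at 37 °C. Repeat the spin before loading the gradient. Support comes from just one species, so process some cells your original way too, and see whether late digestion makes your subunits the major bands.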